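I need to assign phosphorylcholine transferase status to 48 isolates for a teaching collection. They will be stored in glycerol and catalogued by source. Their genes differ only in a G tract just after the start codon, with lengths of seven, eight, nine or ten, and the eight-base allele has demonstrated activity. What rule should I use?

Predicting function from a preliminary sign can overcount, much as a good fluorescence ratio can make stored algae seem active after their electron transport has stopped. With repeats, the danger is an allele that stays in frame while encoding a different protein. In one transferase, a lone extra glycine codon removes all detectable modification.

That requires a length differing from the proven one by a multiple of three, and you have none. Your only in-frame allele is the very one known to work. Use the ordinary reading-frame rule: enter eight as predicted ON, and seven, nine and ten as OFF, since they shift the frame at the outset. No additional assays are needed.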